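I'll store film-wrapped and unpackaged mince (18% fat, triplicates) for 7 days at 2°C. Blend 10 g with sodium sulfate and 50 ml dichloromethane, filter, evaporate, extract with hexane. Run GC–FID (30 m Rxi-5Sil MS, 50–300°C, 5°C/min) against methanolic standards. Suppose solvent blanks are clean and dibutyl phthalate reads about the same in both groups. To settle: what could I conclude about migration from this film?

I could conclude very little about migration. Similar readings would not show that the film releases no dibutyl phthalate (DBP), or that the meat was already contaminated, because the peak may be mostly something else.

The question is what else reaches the detector at that retention time. Ten grams of this mince holds 1.8 g of fat. Dichloromethane extracts most of it, and hexane dissolves it again, so the procedure has no effective lipid cleanup. Triglycerides will mainly foul the inlet and column, but free fatty acids will elute. Palmitic acid runs very close to DBP on this type of phase, with both at retention indices of roughly 1950–1980, and it gives a broad peak when overloaded. FID cannot distinguish them.

The amounts make this serious. If roughly 0.5% of the fat is free fatty acid and a quarter of that is palmitic, each sample contains about 2 mg. Migration of 0.3 mg/kg would contribute just 3 µg of DBP, several hundred times less. Even partial overlap could bury it. Both groups share the interference, but subtraction will not rescue the comparison, because ordinary variation in that background would exceed the signal. The same mince would read about the same with or without meaningful migration.

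Clean solvent blanks only argue against contamination from the solvents and whatever they touched. Neither they nor the methanolic standards contain meat, so neither tests selectivity.

To answer the question, I need to remove lipid, for example by acetonitrile partitioning followed by PSA/C18 cleanup, then use GC–MS with m/z 149, qualifiers at 205 and 223, and a deuterated DBP internal standard. I should include day-zero mince, full procedural blanks and mince spiked at the level I care about, and extract the film itself to see whether it contains DBP. Equal results with good spike recovery would then put an upper limit on migration over seven days at 2°C.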